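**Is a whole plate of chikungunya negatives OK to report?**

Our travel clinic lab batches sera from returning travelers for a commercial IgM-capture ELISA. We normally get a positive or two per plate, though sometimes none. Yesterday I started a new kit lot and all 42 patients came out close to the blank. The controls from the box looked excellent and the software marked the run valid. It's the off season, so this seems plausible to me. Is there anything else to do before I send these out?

Yes. Was there a real, independently confirmed chikungunya IgM serum on that plate, and did it come up positive? Unless something showed the entire assay working, you have 42 unverified results.

The catch is that "positive control" sometimes means biotinylated IgM, and the cutoff control can be the same stuff. The well captures it and streptavidin-enzyme binds it directly. Your antigen or detection antibody could be useless and the software would still say valid. The off season is no reassurance, because a broken plate looks just like a plate of uninfected travelers.

**To get these results out,** rerun them with a known negative and a known weak, consistent positive. Avoid relying on a very strong serum, which can stay above cutoff in a deteriorating assay. Report negatives only if your positive reads positive. If you have no such serum, use a different validated test or a reference lab.

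**Before spending more patient serum,** screen the lot with 8 to 10 known samples ranging from negative to weak to strong, alongside the previous lot if possible. Titrating positives in twofold steps on both helps reveal modest differences. You would need many more samples to quote a sensitivity.

**To learn what your controls test,** read the insert, or run them with and without antigen and detection antibody. If they light up regardless, they bypass those reagents. It isn't known how common this is. Controls made of specific IgM serum do cover everything, but a valid run can still be insensitive, so keep your own serum anyway.

**If the lot is bad,** swap in working reagents individually to see which rescues the positive, strictly for troubleshooting. Contact the vendor, repeat everything affected and revalidate changed components.

**From now on,** include both sera every time. Track the positive's OD and OD/cutoff by run and lot against the mean ± 3 SD of good runs.

None of this fixes blood drawn too early or cross-reacting viruses.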